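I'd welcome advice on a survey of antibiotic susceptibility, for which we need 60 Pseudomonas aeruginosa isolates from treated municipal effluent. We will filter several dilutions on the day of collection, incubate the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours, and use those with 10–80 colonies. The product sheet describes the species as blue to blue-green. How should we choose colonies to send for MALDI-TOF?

Most people would worry about overgrowth by sewage flora, but using membranes with 10–80 colonies should leave you room to pick cleanly.

I would be more wary of letting a description of the typical specimen decide what gets identified. Real cases that lack the described property are dropped together, and since nobody examines them, the results seem to bear the description out. Protein mass spectrometrists meet this after rapid digestion. A search allowing only two uncut sites per peptide never scores the many peptides with more, and gives no hint of what it has excluded.

Your equivalent of that search limit would be the product sheet's colour range. Which colonies it misses has to be learned from the medium itself: in effluent, most true P. aeruginosa are brown-tinged, and only about a fifth of purely blue or green colonies belong to the species. You would pay to identify mostly other organisms, and base your survey on a small, possibly unrepresentative minority.

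So pick blue, green and brown colonies, including mixed shades. Restreak each directly on the same agar, up to eight per plate, incubate as before, and keep those that regrow in any of those colours. Roughly a quarter will fail, while almost all true P. aeruginosa come through, which makes this a cheap confirmation. Start with about 90 picks for your 60 isolates, send the survivors for MALDI-TOF, and adjust after the first batch.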